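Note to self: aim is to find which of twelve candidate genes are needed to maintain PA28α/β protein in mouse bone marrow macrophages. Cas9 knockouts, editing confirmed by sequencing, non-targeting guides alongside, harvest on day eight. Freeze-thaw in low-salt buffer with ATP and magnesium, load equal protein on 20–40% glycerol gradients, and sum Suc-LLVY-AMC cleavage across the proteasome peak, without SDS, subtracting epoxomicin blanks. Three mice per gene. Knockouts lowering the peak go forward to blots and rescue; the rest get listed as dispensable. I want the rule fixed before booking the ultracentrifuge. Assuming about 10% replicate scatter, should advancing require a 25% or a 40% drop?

With 10% scatter and three mice per group, the difference between knockout and control has a standard error of roughly 8%. A 25% drop is about three standard errors, while a 40% cutoff would miss many moderate effects. That favors 25%, provided that losing PA28 protein lowers the summed peak by substantially more than a quarter.

Several threats to the measurement are already covered. Sequencing establishes editing, non-targeting guides account for the Cas9 treatment, and epoxomicin blanks remove cleavage by other proteases. Low salt helps preserve the association of PA28 with the 20S core, and omitting SDS avoids artificially opening the core.

However, ATP and magnesium preserve 26S proteasomes, whose 19S caps open the same gate and support brisk Suc-LLVY-AMC cleavage without PA28. That activity is also sensitive to epoxomicin, so it remains in the sum. PA28 contributes an unknown and possibly small share, and findings on whether its loss lowers cleavage vary between labs. If that share were 20%, complete loss of the protein would fall short of either threshold, and halving it would lower the peak by only about 10%. Any unbound PA28 weakens the connection further, since that pool could shrink before the bound pool changes. Conversely, a knockout that impairs 19S or core assembly could advance with normal PA28 levels.

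The follow-up blots would catch such false positives, but the false negatives would never be blotted. Every control could therefore behave properly while a gene needed to maintain PA28 was listed as dispensable. Lowering the cutoff further would only push it into the replicate noise.

The aim concerns protein abundance, which can be measured directly. Twelve knockouts and a control from three mice make 39 lysates, a few gels per antibody compared with about seven runs in a six-bucket rotor plus fraction assays.

Neither activity threshold should be adopted, and the ultracentrifuge need not be booked. Blot day-eight whole-cell lysates from all twelve knockouts for PA28α and PA28β, in the linear range and normalized to total protein, and advance to rescue those that lower either subunit by at least 25% on average against the same mouse's control.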